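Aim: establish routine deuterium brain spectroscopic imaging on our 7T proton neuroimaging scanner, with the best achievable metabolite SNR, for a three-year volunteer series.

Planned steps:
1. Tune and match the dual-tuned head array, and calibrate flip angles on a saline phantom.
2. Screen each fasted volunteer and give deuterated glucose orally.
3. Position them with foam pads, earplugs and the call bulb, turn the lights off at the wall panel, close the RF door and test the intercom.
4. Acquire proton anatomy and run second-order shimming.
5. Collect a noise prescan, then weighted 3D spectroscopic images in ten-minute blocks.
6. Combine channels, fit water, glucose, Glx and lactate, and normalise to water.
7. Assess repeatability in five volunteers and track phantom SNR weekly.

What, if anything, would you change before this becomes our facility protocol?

Our coil will pick up any voltage near 46 MHz, the deuterium frequency at 7T, whether it comes from the brain or the room. This suite was built for protons near 298 MHz, so clean anatomical images tell us little about the band we now need.

What would we record with no deuterium present? Ideally we would see only thermal noise, but LED drivers, dimmers and other switching electronics can emit at tens of megahertz. Closing the RF door cannot exclude sources inside the shield, and switching the lights off at the wall panel may leave their drivers powered. Broadband interference would simply look like a disappointing coil. The prescan would accept it as ordinary noise, channel combination might suppress only part, and weekly phantom SNR could remain consistently poor for three years.

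Next we should ask what else feeds the fitted peaks. Natural deuterium in scalp lipid overlaps lactate, so a peak there could appear without any labelled lactate. Water also gains label as glucose is metabolised, so normalising each block to its own water would distort the time courses. The plan has no pre-dose measurement to anchor either.

Other worries look smaller. Saline contains enough natural deuterium for calibration with averaging, and flip angles should transfer reasonably at this frequency if loading is similar. Proton shimming corrects the same static field that deuterium experiences, and ten-minute blocks suit the slow uptake of oral glucose.

I would adopt the protocol with two additions. First, we should record deuterium-band noise with the loaded coil and transmitter off, comparing lights on, lights off at the panel, and lighting and nonessential equipment isolated at the supply. A terminated receiver provides a reference, and any offending source should be filtered or routinely isolated. Second, we should acquire a pre-dose block for the water reference and lipid background. I am confident the baseline matters. Interference is only a plausible risk, but an afternoon's check could prevent years of lost sensitivity.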